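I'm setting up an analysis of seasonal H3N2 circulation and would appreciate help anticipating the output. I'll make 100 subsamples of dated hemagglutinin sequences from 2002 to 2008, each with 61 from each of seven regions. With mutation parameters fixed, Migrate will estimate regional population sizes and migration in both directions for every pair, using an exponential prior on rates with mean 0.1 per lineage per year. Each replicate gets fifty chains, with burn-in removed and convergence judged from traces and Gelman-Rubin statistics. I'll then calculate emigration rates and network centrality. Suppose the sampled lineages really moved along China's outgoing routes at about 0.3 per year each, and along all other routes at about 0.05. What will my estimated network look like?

The main thing to size up is how strongly your prior competes with the data, since each replicate estimates 42 rates from 427 sequences. An exponential prior with mean 0.1 acts roughly like one migration event observed over ten lineage-years on each route. As a rough estimate, 61 sequences across these seasons might provide 20 to 40 lineage-years per region. At 30, a route running at 0.3 produces about nine events and a posterior mean near 0.25, while a route at 0.05 produces one or two events and a mean near 0.06.

Migration histories are inferred, so you will have less information than that calculation assumes. Even with only a third as much, though, the estimates would be about 0.2 and 0.075. The prior would erase the hub only if the sequences said almost nothing about movement, which is unlikely for dated, rapidly evolving hemagglutinin. Averaging 100 subsamples will smooth the noise but retain this shrinkage, because they all share the prior.

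Direction can also be ambiguous where the ancestral lineage was not sampled, so some Chinese exports will be assigned to the reverse route or to an intermediate region. That should blur individual edges, but is unlikely to overturn a sixfold excess repeated across all six outgoing routes. Just make sure that you translate the coalescent's backward-time movements into forward-time donors and recipients before summing.

You should get a network with China as the clear hub, ranking first in emigration and outgoing centrality. Expect its outgoing edges at roughly 0.2 to 0.25 per lineage per year and the others at roughly 0.06 to 0.08, giving total emigration of about 1.2 to 1.5 for China against 0.4 to 0.5 elsewhere. The structure should be right, with the true sixfold contrast softened to about three- or fourfold and no meaningful ordering among the other six regions.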